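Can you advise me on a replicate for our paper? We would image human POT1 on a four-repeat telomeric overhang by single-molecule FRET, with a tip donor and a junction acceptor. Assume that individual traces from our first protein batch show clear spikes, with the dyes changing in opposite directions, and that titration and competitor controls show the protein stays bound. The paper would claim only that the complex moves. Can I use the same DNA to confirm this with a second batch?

A rushed redesign would cost you new DNA and spoil a like-for-like replicate. Placement matters when you need the extent of motion: for human POT1 on four repeats, an acceptor 4.5 base pairs inside the duplex gives roughly twice the largest upward swings of a junction label. Pooling also misleads there, by making a mobile complex look static. You, however, would be confirming motion that individual traces already show in a complex known to stay bound. Use the same DNA, repeat your procedure with the second batch, and report the spiking traces.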